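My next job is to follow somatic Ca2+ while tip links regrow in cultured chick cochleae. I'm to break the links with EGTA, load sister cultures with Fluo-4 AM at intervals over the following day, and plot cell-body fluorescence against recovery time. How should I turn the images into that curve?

The bright speckles under the cuticular plate would sit inside every whole-cell outline. They seem to survive link breakage undimmed, though that's only an impression from single cells, while the lower soma drops by about half. Including them could flatten my curve, so I'll default to the lower half and check the boundary with bundle-to-base profiles.

My time course loads after treatment, so altered uptake could contribute, and cultures may differ from fresh tissue. I'll first load a separate set and image it before and after EGTA, back in normal Ca2+, at non-saturating gain. I'll compare upper, lower and whole soma against a sham.

Why should the speckles ignore the loss of Ca2+ entry? Most likely their dye is shut inside mitochondria and endocytic compartments, cut off from the cytosol. I can't yet exclude a saturated detector or Ca2+ held high locally.

If neither half dims, I'll troubleshoot transduction and loading. Equal dimming means I can plot the whole soma. If the lower half drops further, I'll build the curve from it.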